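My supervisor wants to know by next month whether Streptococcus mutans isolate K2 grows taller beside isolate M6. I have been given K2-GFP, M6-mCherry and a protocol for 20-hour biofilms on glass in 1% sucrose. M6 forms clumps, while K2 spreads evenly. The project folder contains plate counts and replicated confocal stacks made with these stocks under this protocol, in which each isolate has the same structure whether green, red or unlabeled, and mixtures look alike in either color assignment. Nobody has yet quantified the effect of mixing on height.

A clumpy red strain makes me pause. When constructs are untested in the isolates at hand, the clumping could come from the label, because an mCherry construct can aggregate one S. mutans isolate and leave a second untouched. The evidence is slim, but plate counts alone would not reassure me. I would need both colors of both isolates under the microscope.

That is exactly what the folder already holds. The stocks, surface, sugar and growth time are the ones I will use, and M6 clumps even without a construct. Its shape is its own. Rebuilding the strains would answer a settled question, so I am going ahead with the pair I was handed.

I will prepare three conditions: K2-GFP by itself, M6-mCherry by itself and an equal mixture. Every well gets the same total inoculum, and I will repeat the set from fresh cultures on at least three days.

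At 20 hours I will collect stacks from five preselected spots per well, starting at the glass and finishing above the tallest feature. The single cultures will let me check bleed-through, and I will hold acquisition settings and threshold rules steady across conditions.

From each channel I will extract height and volume per area, then calculate overlap in the mixtures. I also want side views, because green cells perched on a red clump could look like a thicker K2 layer in a height summary. When I interpret volume, I must remember that each isolate starts with half as many cells in the mixture.

My main comparison is K2-GFP with M6 against K2-GFP alone, paired by day, with spots averaged within each well. If K2 is reliably taller in the mixture, I will report that as its response to coculture. The methods section can point to the existing stacks for label validation. I can start the overnight cultures today.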